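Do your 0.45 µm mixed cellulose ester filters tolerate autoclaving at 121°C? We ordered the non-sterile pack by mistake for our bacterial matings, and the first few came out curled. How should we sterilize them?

Mixed cellulose ester filters generally tolerate autoclaving at 121°C, though I can't confirm the rating for your particular product, so check its data sheet. Curling usually comes from heating them loose, overheating or a harsh drying cycle.

1. Lay the membranes flat between pieces of ordinary filter paper in a glass Petri dish. Remove the supplied separators unless they're marked autoclavable.
2. Dampen the paper lightly with distilled water, put a small glass weight on the stack, and wrap the dish loosely in foil.
3. Autoclave at 121°C for 15 minutes with slow exhaust and no vacuum drying.
4. Let them cool and dry in the closed dish, still weighted.
5. Incubate one on nonselective agar for a few days at your mating temperature to check sterility.

The curled ones are fine for matings if they're uncracked, wet evenly and lie flat on the agar. A drop of sterile medium often relaxes them.

If curling persists, 15 to 30 minutes of germicidal UV per side is usually adequate for routine matings, although it only treats the surface. Avoid ethanol, which can distort the membrane. You can also spot the mating mixture straight onto a well-dried plate and scrape it up afterward.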